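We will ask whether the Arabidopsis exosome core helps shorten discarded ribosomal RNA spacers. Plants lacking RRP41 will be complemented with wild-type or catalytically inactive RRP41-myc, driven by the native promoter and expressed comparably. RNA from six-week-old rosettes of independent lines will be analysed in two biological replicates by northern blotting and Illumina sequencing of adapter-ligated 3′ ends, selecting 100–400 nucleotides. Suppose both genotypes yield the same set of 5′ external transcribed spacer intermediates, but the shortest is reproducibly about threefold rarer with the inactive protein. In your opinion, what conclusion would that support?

Adapter ligation and sequencing work best on short RNAs with accessible 3′ hydroxyls, whereas spacer fragments can be structured and tailed. Phosphorolysis does leave a ligatable hydroxyl, but intermediates may ligate or amplify unequally. However, you are comparing the same species between genotypes, so those biases should largely cancel. Faking a threefold change would take a large difference in recovery between genotypes, for example through tailing or an intermediate lying at the size cutoff. That is unlikely if you count tailed reads and the northern, which needs no ligation, agrees.

The comparison also relies on tagged RRP41 behaving like the native protein. The tag might shift the pattern somewhat, but both genotypes share the tag, promoter and null background, with comparable expression, and independent lines guard against insertion effects. The tag would have to impair the mutant selectively, and nothing here suggests that it does.

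I would conclude that the catalytic activity of RRP41, and hence the exosome core, contributes to trimming the 5′ external transcribed spacer in vivo, particularly in the step that generates the shortest intermediate. Since that species persists with inactive RRP41, other nucleases can also produce it, with RRP6L2 and RRP44 as plausible candidates. The core's activity is therefore a contributor without being essential for making any of these intermediates. The threefold difference is a steady-state abundance, reflecting both formation and removal, so it should not be read as a threefold change in trimming rate.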